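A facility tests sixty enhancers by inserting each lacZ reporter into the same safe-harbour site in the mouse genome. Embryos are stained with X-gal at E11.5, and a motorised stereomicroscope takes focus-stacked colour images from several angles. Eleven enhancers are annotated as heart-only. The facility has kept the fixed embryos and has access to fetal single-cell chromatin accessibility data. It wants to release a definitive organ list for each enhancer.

**1. Most people would first review the images and section only the doubtful embryos. Why is that insufficient?**

An embryo with unnoticed liver activity may raise no doubts. The likely, though unproven, reason is that the liver is naturally coloured and directly underlies the heart, and sharper pictures change neither fact. Score the two organs separately, but regard each liver negative as unsettled until it has been sectioned.

**2. If sixty enhancers are too many to section, which come first, and how should the embryos be prepared?**

Choose all heart-positive enhancers and those accessible in fetal liver. To find the latter, take each enhancer's strongest overlapping peak, normalise for depth and log-transform. Across cell types, calculate z = (value − mean) / standard deviation, and flag enhancers that score highest in a liver population, counting erythroblasts. Accessibility predicts activity only modestly, so it merely sets the queue.

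Exclude xylene from embedding and tell the histologist explicitly, because it can dissolve the very stain being sought. Move fixed embryos from 70% ethanol through 20-minute baths of 80%, 95% and three lots of 100% ethanol, then 50:50, 80:20, 90:10 and 100:0 paraffin:alcohol. Take 5 µm sections across heart and liver, ideally dewaxing and mounting without xylene. Image uncounterstained sections in bright field for signal, and use haematoxylin and eosin for anatomy.

**3. What justifies changing an entry?**

Blue must lie within liver cells on two or more sections and be absent from a nontransgenic control. The round, dark erythroblasts of the sinusoids count as well as hepatocytes. Verify that previously photographed stain persisted, and section further embryos whenever a new domain emerges. This targeted design conventionally needs two independent embryos to agree, whereas random integration needs three.

Add liver alongside the existing heart call, giving positive/scorable counts and the examination method. Because the general miss rate is unknown, release unsectioned liver negatives as "not detected in whole mount".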